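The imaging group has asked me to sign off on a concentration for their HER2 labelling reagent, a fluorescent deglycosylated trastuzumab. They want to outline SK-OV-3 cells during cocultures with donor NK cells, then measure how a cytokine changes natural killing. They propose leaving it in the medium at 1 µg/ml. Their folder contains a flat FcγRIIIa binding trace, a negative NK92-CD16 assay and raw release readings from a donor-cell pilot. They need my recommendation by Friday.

First I need a full dose curve of this reagent with their donor cells, judged against cocultures containing no antibody. Their whole experiment assumes that the label adds no killing, and neither negative test establishes that. Primary NK cells can be far more sensitive than the line. With them, deglycosylated trastuzumab may start killing near 10 ng/ml and reach around 40% of the intact antibody's lysis by 1 µg/ml. An apparent cytokine effect on natural killing could then partly be an effect on ADCC.

If the pilot lacks that curve, I'll rest isolated CD56+ cells overnight and plate five per target for three hours. Each donor gets the label and intact trastuzumab in matching tenfold steps from 0.0001 to 1,000 ng/ml. I'll do this with and without cytokine, as stimulation might change sensitivity. CD16 blockade will test the route of killing, and labelled targets without effectors will show direct damage.

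Readings become specific lysis through 100 × (sample − spontaneous release)/(maximum − spontaneous release). From both curves I'll subtract the matching antibody-free lysis. Zeroing on the label itself would conceal exactly what I need to see.

Next come four-parameter logistic fits, with log EC50 differences and maximum lysis ratios taken within donors. The intact antibody should show both plateaus, and the label should settle to baseline at low doses. If it is still climbing at the top, I'll quote that lysis and the concentration shift at equal lysis. About 200-fold is plausible, but I can't assume it for this conjugate.

I'll also request a glycan purity check, because about 0.5% glycosylated material could give that shift.

My recommendation will be a concentration that matches baseline in every donor under both conditions. If that is too dim to image, they should try a labelled F(ab')2 and test it the same way.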